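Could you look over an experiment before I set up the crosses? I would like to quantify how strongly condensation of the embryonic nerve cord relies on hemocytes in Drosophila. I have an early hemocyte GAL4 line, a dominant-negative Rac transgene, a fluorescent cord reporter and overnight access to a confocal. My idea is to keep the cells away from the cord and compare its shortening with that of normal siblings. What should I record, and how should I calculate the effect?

Change the cross so that it eliminates the hemocytes. Dominant-negative Rac strands them in the head, where their collagen IV accumulates. Expect gut herniation, distorted cords and a stronger block than absence produces, which would inflate your estimate. Evidence on the size of that excess is sparse, so run both genotypes if you want to see it.

Cross your driver to UAS-hid, which needs validating, or obtain a serpent allele that abolishes hemocyte formation. Identify siblings with a marked homolog, and make sure your reporter works without GAL4.

Above all, count remaining hemocytes across whole embryos, including heads, at stages 13–14 and once more afterward. Add a collagen stain if you can. Incomplete killing probably makes dependence look smaller, so boost expression or disclose it.

Film tail position and length every few minutes for twelve hours from stage 15, comparing early and late phases by age. Report herniated, kinked or severed specimens as their own category.

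Calculate S = (first length − last length)/first length. Then 1 − S(ablated)/S(sibling) gives dependence on all hemocyte functions together.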